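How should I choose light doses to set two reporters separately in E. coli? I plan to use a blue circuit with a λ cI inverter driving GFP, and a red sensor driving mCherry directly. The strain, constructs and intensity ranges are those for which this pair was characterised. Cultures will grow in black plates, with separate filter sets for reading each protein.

Best answer: Most people would worry about fluorescence bleed-through, but your filters separate these two proteins well.

The design does contain an unmeasured intermediate that peaks when its own output is off, and such a component can affect neighbours it was never wired to. A red-activated cI inverter, for example, can depress a blue circuit whenever red is absent.

That effect depends on the pairing, though. Your red circuit has no inverter, and it is known to work independently beside the inverted blue circuit under your conditions.

So use ordinary dose-response curves. Vary each colour from zero across its established range, calculate background-corrected fluorescence per OD, and read off the dose for each level you want. Then apply the two doses together.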